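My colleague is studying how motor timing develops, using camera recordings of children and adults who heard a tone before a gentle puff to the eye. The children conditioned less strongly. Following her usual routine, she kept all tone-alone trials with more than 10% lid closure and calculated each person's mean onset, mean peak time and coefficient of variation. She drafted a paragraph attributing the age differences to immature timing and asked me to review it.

The draft's conclusion does not yet follow. Slight squints and lid flutters can reach 10% closure without any relation to the tone. Where conditioning is weak, they account for more of the retained trials, shifting both mean latencies and widening the spread. Children with adult timing could produce this pattern.

The main revision is to return to single trials and adjust for their size. For onset and for peak, fit `latency ~ age_group + amplitude + (1|person)`, adding session terms if there were repeat visits. Leave amplitude uncentered, and retain the original estimate for comparison, since development may change size and timing jointly.

Accompany this with amplitude-versus-latency panels for children and adults. These will reveal whether the sizes overlap enough to compare, and whether the stray events are in fact small. That needs checking in people, whose spontaneous blinks can be complete and would escape a size adjustment. Running the detector between trials will show what it catches.

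The coefficients of variation need their own check, because adjusted means leave the scatter untouched. Recalculate them above a stricter cutoff chosen without age labels, and refit the latencies there. The claim is supported if children still differ when their blinks are large and similar in size to the adults'.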